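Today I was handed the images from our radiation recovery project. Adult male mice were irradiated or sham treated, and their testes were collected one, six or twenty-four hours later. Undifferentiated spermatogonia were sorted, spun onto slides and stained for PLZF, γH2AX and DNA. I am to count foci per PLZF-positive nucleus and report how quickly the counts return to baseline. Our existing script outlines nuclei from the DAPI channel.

Do I need more than that outline? I would wonder if these were spermatids, whose acrosome hugs the nucleus and might bind anti-γH2AX. The evidence is thin and differs between labs, so I would test it with peanut agglutinin and exclude acrosomal pixels only at stages showing overlap. Omitting the primary would tell me nothing about it.

But these cells are spermatogonia, which have no acrosome, so there is nothing to exclude. I will run the script on whole nuclei and compare each time point with the shams, animal by animal.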